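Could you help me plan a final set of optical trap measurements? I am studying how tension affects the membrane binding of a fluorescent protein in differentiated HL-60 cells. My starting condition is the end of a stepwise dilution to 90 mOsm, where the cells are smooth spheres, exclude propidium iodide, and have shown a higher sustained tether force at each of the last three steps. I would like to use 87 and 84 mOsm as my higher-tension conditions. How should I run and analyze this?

Your design is reasonable. Dilution can fail to raise tension when a mild shock merely opens a leukocyte's surface folds. Labs report mixed results in that range, so it needs checking for each preparation. Your cells, however, start smooth, and their sustained force is already climbing with each step. They are past any plateau the folds provided, so go ahead and use further dilution to raise tension.

1. Verify the three solutions with an osmometer, using replicate readings because the steps are small. Cover the chamber to limit evaporation, and hold temperature and surface coating constant.

2. Calibrate the trap, and confirm that its linear range extends comfortably above your starting force.

3. At 90 mOsm, record each cell's steady tether force, diameter and membrane-to-cytoplasm fluorescence ratio.

4. Exchange gently to 87 and then 84 mOsm. Repeat all three readings on the same cell at a fixed delay after each exchange.

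5. Take control cells through identical exchanges with 90 mOsm medium to account for flow, bleaching and elapsed time.

6. Keep propidium iodide present throughout. Cells this swollen may be close to rupture, so exclude any that take up dye or abruptly shrink, and report how many you lose. If losses are heavy, use smaller steps.

7. Calculate apparent tension as T = F²/(8π²κ), where F is tether force and κ is bending rigidity. At constant κ, a force ratio of 1.2 would mean a tension ratio of 1.44. This quantity includes any remaining membrane–cortex adhesion.

8. Plot binding against each cell's measured tension. Repeat on independent cultures and report confidence intervals that account for repeated readings from one cell.

9. Return to 90 mOsm to see whether force and binding reverse together.

This will give you the binding curve you want across a measured range of rising tension.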